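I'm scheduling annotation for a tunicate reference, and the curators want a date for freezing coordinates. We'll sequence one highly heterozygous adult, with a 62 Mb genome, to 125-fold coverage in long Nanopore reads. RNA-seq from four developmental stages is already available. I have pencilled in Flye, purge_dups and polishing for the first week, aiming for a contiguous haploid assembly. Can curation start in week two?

Transcript evidence is the usual bottleneck, but yours is ready.

The risk is that your calendar runs in one direction, although its first stage must reconcile competing versions of the same information. Such disagreements get built into a product, and correcting them can mean returning to the inputs, which invalidates work done downstream.

Your two haplotypes will create forks where Flye breaks contigs and emits both alleles. One purge may leave duplicates and won't rejoin anything. An early freeze could have curators annotating genes twice, on coordinates that you later abandon.

Make week one a decision point. If duplication is low and contiguity adequate after one purge, keep your date. If not, reserve time for several complete assemblies. In each cycle, flag the redundant allelic contigs with purge_dups, place the current reads on the unpurged assembly with LAST and last-split, and remove those assigned to flagged contigs. Give everything else, unaligned reads too, to a new Flye run. Recheck the depth histogram and cutoffs each time, and stop when nothing is flagged.

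Time the first cycle to estimate the cost, since the number needed is unpredictable. Then allow a day to compare all rounds, because an earlier one may offer the best compromise between N50 and duplicated BUSCO genes. Confirm that it retains completeness, polish it, and only then freeze coordinates.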